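How long must a test run before "no" means no? Two types of a cattle bacterium are distinguished by whether they release hydrogen sulfide, which darkens an indicator strip. Slow producers leave the strip pale at the standard three-day reading and get the wrong label, so negatives are held until day five.

White cells in chemically stimulated blood emit light, peaking within a quarter of an hour in several mammals. Horse blood peaks near an hour, for reasons unknown, so a short recording understates its response. Both schedules suit quicker subjects than those being tested.

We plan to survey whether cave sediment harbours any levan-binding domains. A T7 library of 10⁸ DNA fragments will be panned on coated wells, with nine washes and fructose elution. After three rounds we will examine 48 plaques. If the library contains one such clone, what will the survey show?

The survey gives its verdict at a preset point, however far the signal has to climb. Under that rule, anything still approaching detection is recorded as missing.

| Case | Rising quantity | Early cutoff | False verdict |
|---|---|---|---|
| Bacterium | Sulfide | Day three | Non-producer |
| Horse blood | Light | Half an hour | Weak response |
| Survey | Binder frequency | Round three | No binders |

The survey will almost certainly come back negative. Unlike the strip, though, the pool is competitive, and prolonging selection cannot help a clone that others outpace.

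Remember that net enrichment of T7 on glycan wells can be only about 15-fold per round. One clone in 10⁸ then requires six or more rounds to reach 10%. Run eight, archiving each, and sequence recurring inserts. Because the rate comes from one lectin, calibrate it alongside by following a known levan binder diluted to 10⁻⁸ in insertless phage.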